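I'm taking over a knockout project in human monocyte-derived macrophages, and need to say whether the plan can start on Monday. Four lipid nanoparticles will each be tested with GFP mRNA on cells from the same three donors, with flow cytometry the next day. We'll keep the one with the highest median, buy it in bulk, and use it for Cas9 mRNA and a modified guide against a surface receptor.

Everyone will ask about donor variation, but each donor's cells receive all four formulations, so that's covered. Reading it again, I see that we commit ourselves before any candidate has done the actual job. An audition with simpler material can reward the wrong strengths, and replication merely makes that choice look more certain.

Our simpler material is one short transcript, and the job is getting a long transcript and a small guide to work together. We could stock up on a mediocre editor and conclude that macrophages resist knockout. In human neurons, a commanding GFP lead can reverse with Cas9 cargo, probably because the RNAs are protected or released differently. I don't know that macrophages behave likewise, but our plan would never tell us.

Monday's run can go ahead as a check of delivery and toxicity, with no particle dropped for being dimmer. I'll postpone the order and compare small lots carrying Cas9 mRNA and guide at equal mass. I'll start from the neuronal dose, 125 ng per 20,000 cells, plus a lower one, with three wells per condition, and measure indels and viability at about two weeks. We'll buy whichever edits best again with fresh particles and cells, or let toxicity and price decide if the gap is within batch variation.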